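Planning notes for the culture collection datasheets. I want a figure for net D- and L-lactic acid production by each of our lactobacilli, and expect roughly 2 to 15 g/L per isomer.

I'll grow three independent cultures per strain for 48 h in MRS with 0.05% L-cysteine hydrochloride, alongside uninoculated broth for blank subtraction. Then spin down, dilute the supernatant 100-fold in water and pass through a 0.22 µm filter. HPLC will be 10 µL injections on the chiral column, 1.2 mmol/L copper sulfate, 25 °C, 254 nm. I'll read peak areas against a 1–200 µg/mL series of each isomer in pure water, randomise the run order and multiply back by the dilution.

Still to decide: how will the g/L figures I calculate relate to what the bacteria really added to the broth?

After dilution I expect 20 to 150 µg/mL per isomer, which fits my standards. That is roughly 2 to 17 nmol per injection, against about 1,200 nmol of copper per minute at a typical 1 mL/min, so the copper needed to form the absorbing complex won't run short.

Could broth change the response relative to water standards? I'm injecting only about 5 µg of medium solids, and cysteine is around 0.3 nmol. Those amounts are too small to disturb the continuously replenished copper or the pH appreciably, and UV detection has no ionisation step to suppress.

A coeluting component is more plausible, because amino acids also bind copper. The blank removes whatever stays constant, leaving only what the bacteria consume or release. Shifting a result by 0.5 g/L would take a change equivalent to 5 µg/mL of lactate directly under its peak, which is unlikely with clean separation. One spiked spent broth would confirm recovery and peak shape.

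My blank-subtracted figures should therefore match net production over 48 hours, probably within roughly 5 to 10%. Multiplying µg/mL by 0.1 gives g/L, which I'll report as lactic acid equivalents, correcting for the counterion if my standards are salts.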